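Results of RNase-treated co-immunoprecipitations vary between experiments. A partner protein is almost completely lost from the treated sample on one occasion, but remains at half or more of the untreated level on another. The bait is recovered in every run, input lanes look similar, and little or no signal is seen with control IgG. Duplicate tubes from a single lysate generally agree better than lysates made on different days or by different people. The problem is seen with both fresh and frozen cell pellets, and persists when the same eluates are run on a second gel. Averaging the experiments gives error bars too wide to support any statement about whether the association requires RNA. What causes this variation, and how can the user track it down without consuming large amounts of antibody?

The likeliest cause is uneven digestion, because lysates differ in RNA content. Agreement between duplicates points to lysate preparation or day-to-day handling, and similar protein inputs do not guarantee similar RNA loads.

Address these in order:

- The ratio of RNase to RNA, or the incubation, varies. Fix the cell number per volume, adjust lysates to 1 to 2 mg/mL protein, and use one aliquoted enzyme lot at a set time and temperature.
- Lysis and clearing leave different amounts of protected RNA-protein aggregates. Share one buffer batch, standardize mixing, and spin at 16,000 to 20,000 g for 15 minutes. Spin again after digestion, which can precipitate proteins.
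- The complex changes with cell state. Match confluence, feeding and harvest time.

Start without antibody. Have two people lyse identical pellets, then treat aliquots with 0, 10 and 100 µg/mL RNase A for 20 minutes at 25°C. Extract the RNA and compare it by gel or RT-qPCR. Also spin a portion and blot the supernatant and pellet for the partner. Uneven RNA survival implicates digestion, while partner in the pellet indicates precipitation.

Then run small paired IPs on three independent lysates, calculating treated over mock after normalizing to bait. If variation persists, split each washed IP and digest on the beads, where little RNA remains to compete. If a resistant fraction remains, try digesting at 450 to 600 mM NaCl, since some compact mRNPs may shield their RNA until salt loosens them. Include a no-RNase control at the same salt, because salt alone can release partners.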